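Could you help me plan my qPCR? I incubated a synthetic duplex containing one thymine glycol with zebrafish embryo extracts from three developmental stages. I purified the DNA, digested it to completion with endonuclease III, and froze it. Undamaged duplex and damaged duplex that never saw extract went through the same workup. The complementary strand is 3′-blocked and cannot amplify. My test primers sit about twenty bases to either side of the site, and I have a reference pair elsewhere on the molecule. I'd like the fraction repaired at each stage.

The usual approach is to amplify across the site with flanking primers. Its weakness appears when thymine glycol is still in a continuous strand, because Taq sometimes reads through and unrepaired DNA looks repaired. In that case, you would use non-proofreading Taq with a primer covering the lesion and ending one nucleotide past it.

Your digestion has already removed that problem. Endonuclease III excises remaining thymine glycol and cuts the backbone there, leaving no continuous damaged template. Keep the primers you have and proceed as follows.

1. Run a dilution series of undamaged duplex with both primer pairs. Confirm that each gives one product and close to a doubling per cycle, and dilute your samples into that working range.

2. Amplify the test and reference regions of every sample in replicate wells. Put both of your controls and a water blank on each plate.

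3. Calculate ΔCt = Ct(test) − Ct(reference). The reference region survives whether or not the site was cut, so this adjusts for how much DNA you recovered.

4. Subtract the undamaged control's ΔCt from each sample's to get ΔΔCt. The apparent intact fraction is f = 2^(−ΔΔCt).

5. Do the same calculation for the damaged duplex that never saw extract, and call its value b. This routine blank captures such things as lesion-free molecules in the starting material. Report (f − b)/(1 − b) as the repaired fraction.

6. Mix damaged and undamaged duplex in known proportions, take the mixtures through the same digestion, and check that you can distinguish the levels your samples reach.

7. Compare stages using independently prepared extracts, matched for protein amount and incubation time.

Molecules that the extract cut but never resealed will count as unrepaired, so your number represents completed repair. Describe it as activity on synthetic DNA, since it does not measure repair in the embryos' chromatin.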